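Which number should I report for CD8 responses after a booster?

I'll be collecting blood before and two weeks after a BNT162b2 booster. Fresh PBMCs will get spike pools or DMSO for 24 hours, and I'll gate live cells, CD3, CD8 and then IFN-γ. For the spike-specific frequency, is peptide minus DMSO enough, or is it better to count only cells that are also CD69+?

Your 24-hour incubation is what stands out. By then most IFN-γ+ cells are bystanders, including MAIT, γδ T and NK cells, activated in a way that depends on the IFN-γ receptor. The T cells among them can land in your CD8 gate. Neither calculation removes them, since their response is peptide-dependent and activated MAIT cells are CD69+.

If you must keep that timing, exclude TCRγδ+ cells and Vα7.2+ CD161-high cells before gating CD8. Otherwise, stimulate for eight hours at both visits, when only conventional T cells produce IFN-γ, and report peptide minus DMSO.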